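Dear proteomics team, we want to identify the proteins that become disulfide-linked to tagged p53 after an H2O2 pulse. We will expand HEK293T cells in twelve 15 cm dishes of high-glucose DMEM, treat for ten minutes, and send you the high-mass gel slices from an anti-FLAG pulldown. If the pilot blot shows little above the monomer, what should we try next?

Before scaling up, look at how the cells live before the pulse. Earlier feeding can govern a later response. Yeast's ADH2 promoter, for instance, is strong in cells raised on ethanol, but weak in minimal-medium cultures that reach ethanol by exhausting glucose.

Your expansion medium is the relevant history. High-glucose HEK293T cells yield hardly any p53 complexes after a peroxide bolus, probably because they reduce them rapidly, so we would miss real partners.

Both grow and treat the cells in DMEM with 1 g/L glucose. Merely pulsing in PBS won't recover the signal. Pilot overnight and several days of adaptation, with untreated cells and 200 µM diamide as controls. Send slices once you see peroxide-induced bands that collapse on reduction.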